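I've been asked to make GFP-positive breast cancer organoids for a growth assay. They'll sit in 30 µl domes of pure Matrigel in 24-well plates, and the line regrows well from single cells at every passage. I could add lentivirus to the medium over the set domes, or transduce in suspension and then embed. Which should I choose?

Dissociation damage is the obvious worry, but this line tolerates it routinely. What makes me pause is that I'm judging a gel's permeability by Matrigel's reputation, and that can mislead once a second material is mixed in. Blended 1:1 with 0.5 wt% alginate microgels, it allows nearly 90% of organoids to be labeled after setting, probably through better vector access. Writing off delivery from above would then be a mistake.

That advantage needs the microgels, though, and my domes contain none. Matrigel's own behavior is the right guide, so vector added on top would label almost nothing. I'll take the standard route: dissociate, transduce in suspension, select, and embed the labeled cells in the domes.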